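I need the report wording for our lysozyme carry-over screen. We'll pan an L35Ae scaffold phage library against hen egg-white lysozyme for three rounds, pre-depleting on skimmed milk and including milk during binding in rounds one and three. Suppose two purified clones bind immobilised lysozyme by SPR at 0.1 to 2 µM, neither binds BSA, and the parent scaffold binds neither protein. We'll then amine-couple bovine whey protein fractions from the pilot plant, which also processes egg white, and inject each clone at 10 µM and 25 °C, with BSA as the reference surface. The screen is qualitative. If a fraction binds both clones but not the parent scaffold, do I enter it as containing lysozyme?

The clones and the parent differ in their binding loops, so the parent controls for stickiness of the framework. The BSA surface controls for bulk refractive index and general protein adsorption. Neither reveals selected loops recognising a second protein, and two clones from the same panning could share that fault. Their agreement is therefore not independent confirmation.

The validation surface carried pure lysozyme, whereas the test surfaces carry whey proteins. These include alpha-lactalbumin, a homologue with essentially the same fold and roughly 40% sequence identity. BSA is unrelated, so failure to bind it says little about this cross-reaction. Alpha-lactalbumin could dominate a coupled fraction while carried-over lysozyme would be a trace. At 10 µM clone, even a dissociation constant of 100 µM gives about 9% occupancy, enough to outweigh saturated binding to that trace.

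Milk contains alpha-lactalbumin, so the depletion and competition should have worked against cross-reactive phage. However, depletion on a casein-dominated coating is incomplete, round two had no competitor, and phage retained on densely immobilised target can survive soluble competition. Three rounds lower the risk without establishing specificity.

Other explanations matter less. Amine coupling could mask an epitope, but that would cause false negatives. Endogenous bovine lysozyme is scarce in milk. Charge differences between clones and parent could produce some binding, but this would likewise leave the bound protein unidentified. The proposed pattern could thus appear in whey that has never met egg white.

Do not enter the fraction as containing lysozyme. Report: "Binding detected with both lysozyme-selected clones; lysozyme presence not established, because cross-reaction with bovine alpha-lactalbumin has not been excluded." Cross-reaction is a substantial but unproven risk, while the inability of these controls to exclude it is certain. Record carry-over only after identifying hen-specific lysozyme peptides by LC-MS/MS.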